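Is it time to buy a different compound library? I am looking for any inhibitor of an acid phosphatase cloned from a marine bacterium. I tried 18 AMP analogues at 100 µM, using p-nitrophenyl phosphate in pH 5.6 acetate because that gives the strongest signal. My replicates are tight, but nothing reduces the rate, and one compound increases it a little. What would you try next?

Screening where the enzyme works best is standard, but it can hide inhibitors. Even a compound that stimulates in acid can inhibit at pH 8. That reversal rests on little evidence, so check your own set before buying more. Run all 18 at pH 5.6 and in Tris at pH 8, allowing slow reactions longer while keeping them linear. Quench with NaOH, read at 405 nm, subtract blanks and divide by the vehicle rate for that pH. Judge each pH separately, and keep anything that reproducibly inhibits at either.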